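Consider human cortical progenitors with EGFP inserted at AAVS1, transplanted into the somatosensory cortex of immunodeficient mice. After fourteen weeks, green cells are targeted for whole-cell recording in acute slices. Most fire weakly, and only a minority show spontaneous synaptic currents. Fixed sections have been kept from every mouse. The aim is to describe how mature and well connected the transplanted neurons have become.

Green cells alone may understate both properties, because differentiating neurons can silence EGFP even at AAVS1. The extent is poorly established, so measure it. Select neurons by human nuclear antigen and MAP2 with EGFP hidden, then find each mouse's fraction, f, whose native fluorescence would permit patching. If a proportion v of visible neurons receive input, the overall proportion lies between f × v and f × v + 1 − f. Narrow this range by recording dark cells and confirming their human origin. Until then, restrict conclusions to EGFP-positive neurons.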